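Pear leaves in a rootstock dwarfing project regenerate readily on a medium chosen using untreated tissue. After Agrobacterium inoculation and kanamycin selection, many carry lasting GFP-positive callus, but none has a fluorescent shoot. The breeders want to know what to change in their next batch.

Compare auxins on inoculated leaves under selection, including indole-3-acetic and indole-3-butyric acids at 0.1–0.5 mg/L in 0.1 steps, crossed with benzyladenine doses. Keep each combination from preculture through shoot formation.

This follows because yield equals the fraction of explants with transformed tissue multiplied by that tissue's chance of forming a shoot. Fluorescence shows that the first factor is adequate. Untreated leaves never measured the second, which can stay near zero across doses of an unsuitable auxin. Evidence from grapevine is thin, so let independent fluorescent shoots per inoculated pear leaf decide.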